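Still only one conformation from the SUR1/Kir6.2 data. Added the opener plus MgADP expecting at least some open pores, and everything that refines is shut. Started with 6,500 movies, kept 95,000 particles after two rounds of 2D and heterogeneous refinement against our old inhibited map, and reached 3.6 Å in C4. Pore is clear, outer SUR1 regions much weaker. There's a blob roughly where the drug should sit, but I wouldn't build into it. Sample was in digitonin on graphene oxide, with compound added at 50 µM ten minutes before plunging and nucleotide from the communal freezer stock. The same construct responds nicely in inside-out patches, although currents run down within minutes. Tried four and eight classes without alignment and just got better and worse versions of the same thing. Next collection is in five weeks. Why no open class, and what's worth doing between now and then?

Most likely your channels have run down through PIP2 loss, as in your patches. ADP also inhibits Kir6.2, as does contaminating ATP.

First, patch with your exact grid additives and test whether PIP2 reverses rundown. Then screen grids with 0.1 to 1 mM diC8-PIP2 or PIP2 nanodiscs, opener, and fresh, hexokinase/glucose-treated ADP at about 0.3 mM with excess magnesium. Start making Kir6.2 C166S/G334D now as your fallback, since it favors opening and resists nucleotide inhibition.

Meanwhile, reprocess from ab initio references in C1, because your inhibited reference may have excluded open particles. Symmetry-expand and classify on single SUR1 subunits. Dimerized nucleotide-binding domains with a shut pore suggest missing PIP2, while separated ones implicate the MgADP. Leave the blob unmodeled unless local refinement resolves it.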